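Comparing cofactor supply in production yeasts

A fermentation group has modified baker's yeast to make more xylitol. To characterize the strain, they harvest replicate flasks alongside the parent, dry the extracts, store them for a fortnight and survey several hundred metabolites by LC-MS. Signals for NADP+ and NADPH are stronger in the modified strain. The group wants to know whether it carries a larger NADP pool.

The extracts were dried and stored, with no evidence that either cofactor survived. Both can be lost or interconverted, and strains with different redox chemistry need not suffer equally. A smaller pool can therefore look larger in every flask. How often this happens is unknown, so test it directly.

Inspect precursors and pentose phosphate intermediates for contradictions, then grow about five new cultures per strain regardless. Rapidly separate cells from medium and immerse them in cold acetonitrile:methanol:water (40:40:20) containing 0.1 M formic acid. Allow about three minutes on ice, then protect NADPH by neutralizing with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Centrifuge cold and quantify by targeted LC-MS the same day, calibrating each form afresh.

Confirm that this works in yeast by spiking each cofactor separately into the solvent for both strains. Look for interconversion, and require the strains' recoveries to differ by far less than the claimed effect. Compare summed moles per unit protein, and let this validated result decide the direction, noting any disagreement with the survey.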